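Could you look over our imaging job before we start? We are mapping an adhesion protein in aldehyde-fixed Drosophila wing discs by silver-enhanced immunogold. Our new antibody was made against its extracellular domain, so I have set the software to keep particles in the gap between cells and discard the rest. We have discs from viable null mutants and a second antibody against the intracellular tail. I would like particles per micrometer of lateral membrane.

Switch off that filter until you know which side your antibody labels, because it could delete real signal. In fixed rodent brain, K57/1 labels the cytoplasmic side despite being raised against an extracellular Kv4.2 loop. One antibody cannot predict yours, so test it. Label permeabilized discs, score both sides of cleanly cross-sectioned membranes, and confirm the compartment with peroxidase. Process the null discs and tail antibody alongside. Accept inner labeling if it disappears in the null and matches the tail pattern. Then set your counting window to the side you have validated.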